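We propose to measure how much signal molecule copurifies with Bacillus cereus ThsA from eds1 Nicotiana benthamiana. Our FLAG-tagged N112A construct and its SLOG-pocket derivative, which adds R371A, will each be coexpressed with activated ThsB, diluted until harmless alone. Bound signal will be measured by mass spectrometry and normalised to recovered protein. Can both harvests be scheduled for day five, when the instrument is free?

Review. An edit aimed at one activity can disturb another housed in the same domain. A domain swap intended to stop cleavage of the fly receptor Robo3, for example, removes its binding to a partner. ThsA's sensor domain appears to double as a restraint, and R371A in an otherwise normal enzyme depletes NAD+ and kills leaves at about the time of your harvest.

That outcome, however, requires a working catalytic site. Both of your proteins carry N112A, which disables the NADase, so loosening the restraint has no activity to release. Neither construct can destroy the tissue by consuming its NAD+, and you are measuring binding directly, which is what the pocket substitution is there to test. Book the instrument, harvest both sets together on day five, and compare signal per unit of protein as proposed.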